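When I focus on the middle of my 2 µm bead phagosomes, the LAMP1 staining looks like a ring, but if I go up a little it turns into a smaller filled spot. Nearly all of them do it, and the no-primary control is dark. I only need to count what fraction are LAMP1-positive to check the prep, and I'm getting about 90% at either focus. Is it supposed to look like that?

Yes, that's exactly how it should look. LAMP1 sits in the membrane around the bead, so you are taking optical slices through a hollow fluorescent shell. A slice through the middle gives a ring, while one near the top catches the cap and gives a smaller filled spot. A confocal section is typically a little under 1 µm thick, so a small focus change is enough to go from one to the other on a 2 µm bead.

The dark no-primary control shows that the signal isn't bead autofluorescence or secondary antibody sticking, and about 90% positive is what you'd hope for from a good prep of mature phagosomes. Since you get the same answer at either focus, there's no need for z-stacks.

For the count, use the middle plane, where a ring is easiest to tell from a speck of debris. Pick the beads in transmitted light first so that the negative ones get included, then score 100 to 200 across several fields, skipping clumps. Keep the same settings and scoring rule for future preps, and go ahead and use this one.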